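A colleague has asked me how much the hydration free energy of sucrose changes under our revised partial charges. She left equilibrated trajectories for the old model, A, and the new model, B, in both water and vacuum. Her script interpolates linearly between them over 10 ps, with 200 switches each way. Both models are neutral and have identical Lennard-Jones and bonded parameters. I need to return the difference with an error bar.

A large solute and a short switch make me think about cavity formation. When a molecule's excluded volume grows within picoseconds, water can linger inside and be driven out late, wasting work. For that I would consider enveloping distribution sampling with negative s and a moving offset.

But these models share their Lennard-Jones parameters, so the cavity is there throughout. Water only has to adjust to different charges, and I expect little benefit from a more elaborate path. I'll use her linear script.

1. I'll check the four trajectories for drift and adequate sampling of sugar conformations, then draw 200 well-separated snapshots from each.

2. In water, I'll run U = (1−λ)U_A + λU_B, taking λ from zero to one for the A snapshots and from one to zero for the B snapshots. Lennard-Jones interactions stay fully on.

3. For every switch, I'll obtain the work by integrating U_B − U_A over λ in the direction traveled.

4. I'll plot the forward works alongside the negated backward works and calculate mean dissipation as (⟨W_forward⟩ + ⟨W_backward⟩)/2. Reorienting water and hydroxyl groups can still dissipate some work, so I'll lengthen the switches if the histograms barely meet.

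5. I'll combine both directions with the Bennett acceptance ratio to get ΔG_water for A to B.

6. I'll repeat the procedure in vacuum to get ΔG_vacuum, since the new charges also alter interactions within the molecule.

7. I'll close the thermodynamic cycle with ΔΔG_hyd = ΔG_water − ΔG_vacuum. A negative value will mean that the revised charges make hydration more favorable.

8. I'll resample each set of works with replacement and repeat the calculation to obtain a bootstrap confidence interval.

Then I'll send her the difference, its interval and the overlap plots.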